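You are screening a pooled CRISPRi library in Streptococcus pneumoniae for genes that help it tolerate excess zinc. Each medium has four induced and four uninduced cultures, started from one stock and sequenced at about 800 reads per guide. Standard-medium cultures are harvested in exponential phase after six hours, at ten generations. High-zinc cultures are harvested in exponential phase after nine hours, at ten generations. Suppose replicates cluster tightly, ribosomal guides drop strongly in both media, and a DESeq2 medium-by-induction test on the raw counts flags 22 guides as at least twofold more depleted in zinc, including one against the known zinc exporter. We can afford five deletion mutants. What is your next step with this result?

All the cultures began from one stock, so starting guide abundance should not differ systematically between media. Induction then lowers expression, and existing protein is diluted as cells divide. The zinc cultures grew three hours longer, but both sets completed ten generations, so dilution and competition had comparable opportunity to act. Harvesting in exponential phase also makes stationary-phase autolysis an unlikely source of selective loss.

Zinc could interfere with induction or dCas9 activity, shifting depletion across the library. Strong loss of ribosomal guides in both media argues against a major failure, although it cannot prove identical knockdown. A short list of 22 guides also looks more like specific sensitivity than a general shift.

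From cells, the guides pass through extraction, PCR and sequencing. Random dropout is an unconvincing explanation with 800 reads per guide and four tightly clustered replicates. Raw counts are the correct input for DESeq2, and the interaction term asks the right question, namely whether induction costs more in zinc. Recovering the known exporter supports the biology. I see no reason to repeat or reanalyse the screen.

The last conversion is from guide to gene, and this is where a mutant could be wasted. Repression extends downstream through an operon, so the targeted gene may not be the responsible one, and several hits may represent a single locus. Guides that also drop strongly in standard medium may mark essential genes that cannot be deleted. The exporter has already served as a positive control, and deleting it would teach us little.

I will go ahead with five nonpolar deletions from distinct operons, leaving out the exporter and favouring large, well-supported zinc effects with little cost in standard medium. Each mutant will be grown against its parent in both media at the screening concentration of zinc. My two precautions are to inspect each operon and its neighbouring guides before choosing the gene, and to complement any mutant that proves sensitive. I am confident that the screen justifies this spending, and I expect most of the five to validate, though polarity could account for a miss or two.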